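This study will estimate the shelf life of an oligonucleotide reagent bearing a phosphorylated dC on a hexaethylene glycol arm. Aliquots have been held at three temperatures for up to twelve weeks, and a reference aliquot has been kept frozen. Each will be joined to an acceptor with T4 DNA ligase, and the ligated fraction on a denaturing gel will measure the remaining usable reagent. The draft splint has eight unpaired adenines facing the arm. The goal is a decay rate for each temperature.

The splint will be redesigned before any aliquot is assayed. With eight adenines, even intact reagent should give almost no product, leaving no signal from which to measure decay. Stacked adenines appear to hold the junction beyond the arm's reach. Thymidines can loop out, but eight would still be too many.

The arm typically spans 0.79 × 24.5 Å, or about 19 Å. The span of n stacked bases is √[(3.3m)² + (20 sin(17.3° × m))²] ångströms, where m = n + 1. Two bases give 18.6 Å, so we will use two thymidines.

Reactions at 20°C will contain 3.3 µM reagent, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. Because the design rule comes from one model junction, we will first run a time course on the reference and choose a time when product has reached a high plateau with little adenylated intermediate remaining.

We will then divide each ligated fraction by the reference value and fit its decline against storage time at each temperature.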